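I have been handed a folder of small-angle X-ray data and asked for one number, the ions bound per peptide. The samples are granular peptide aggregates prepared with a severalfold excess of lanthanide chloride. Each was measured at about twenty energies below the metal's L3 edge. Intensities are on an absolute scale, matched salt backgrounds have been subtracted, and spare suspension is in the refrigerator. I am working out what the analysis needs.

I should fit spheres containing peptide·Lnₓ, a separate LnCl₃ phase and water, and read the stoichiometry from the peptide phase alone. The backgrounds cannot remove salt that gathered inside aggregates. A homogeneous sphere would assign that metal to the peptide and could put me about tenfold too high. Adding chloride for charge balance would still count every ion as bound.

First, I will solve I(q,E) = I_S + 2f′I_C + (f′² + f″²)I_R at each q for the nonresonant, cross and resonant terms, checking that I_R ≥ I_C²/I_S.

Second, I will give the complex and salt their own mass densities, d₁ and d₂, and volume fractions, φ₁ and φ₂, leaving 1 − φ₁ − φ₂ for water. Formula masses give nᵢ = φᵢdᵢN_A/Mᵢ, which I will convert to Å⁻³. With Zᵢ electrons per formula, Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)(0.334 e/Å³), and n_Ln = xn₁ + n₂.

Third, I will simultaneously fit I_S = Δρ²P, I_C = Δρn_LnP and I_R = n_Ln²P. In P = rₑ²N⟨V²F²⟩, rₑ is the classical electron radius, N the particle concentration, V the sphere volume and F its normalized amplitude, averaged over lognormal radii. I will vary x, N, both densities, both fractions, the mean radius and the width. I want x, since n_Ln/n₁ includes salt. Mixtures need this at each edge.

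Fourth, I will map chi-squared against x, refitting the rest. The phases share one form factor, so I must keep the bounds physical and report how x depends on them.

Fifth, I will confirm that x times the aggregated peptide concentration does not exceed the metal added. A value slightly above the pocket count is believable, because spare carboxylates can bind ions.

Last, I will pellet, wash and redisperse the spare material, measuring metal by ICP-OES and peptide by ultraviolet absorbance. This matters because the salt phase is an inference resting on thin evidence, and scattering favors larger aggregates. The pellet value takes priority if x is poorly constrained, or if an edge below roughly 7 keV makes absorption prohibitive.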